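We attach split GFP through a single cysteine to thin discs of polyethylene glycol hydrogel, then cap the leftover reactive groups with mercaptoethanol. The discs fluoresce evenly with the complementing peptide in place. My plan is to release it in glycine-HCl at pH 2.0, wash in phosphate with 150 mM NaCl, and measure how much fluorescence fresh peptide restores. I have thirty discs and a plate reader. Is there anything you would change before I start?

I would go ahead with your buffers. The case that needs special treatment is a sensor embedded in a positive support, such as Ubx fibers. There, acidic residues surrounding the vacated site are thought to bind the support upon neutralization, and 1.0–1.25 M NaCl is used during stripping and refolding to keep the site open. Polyethylene glycol capped with mercaptoethanol is essentially uncharged, so your gel offers no such attraction to screen.

Read the discs first, and set a few aside untreated. Soak the others in 100 mM glycine-HCl, pH 2.0, for 10 minutes, extending the soak if peptide diffuses out slowly. Wash three times in 100 mM sodium phosphate, 150 mM NaCl, pH 8.0, and check that the pH has recovered. Incubate half overnight with excess peptide and half in buffer alone.

Divide each final reading by that disc's starting value, then compare the two groups, using the untreated discs to track bleaching. Bright blanks would suggest leftover peptide and a need for longer washing. If you intend to reuse the discs, measure recovery after each cycle.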